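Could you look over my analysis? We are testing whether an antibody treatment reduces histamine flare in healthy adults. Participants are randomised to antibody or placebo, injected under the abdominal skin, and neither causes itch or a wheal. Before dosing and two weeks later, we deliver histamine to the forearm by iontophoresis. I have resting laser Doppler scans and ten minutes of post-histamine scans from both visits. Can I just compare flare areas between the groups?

An injection can raise blood flow in the surrounding skin without any itch or wheal. This matters when you challenge that same patch soon afterwards. A 100 µl intradermal dose of saline flares over some 3 cm², and 1 mg furosemide makes it about twice as large, so such pretreatments must first be imaged alone. Those sizes are uncertain and other labs' findings are mixed, so pilot them yourself if you ever inject at the test site.

Your injection was in the abdomen, two weeks before the forearm scan. Its local flare cannot be in your images, and your planned comparison is appropriate.

For each visit, take the resting scan's pixel mean plus two standard deviations as the cutoff. Count the adjoining pixels above it around the histamine site and multiply by pixel area. Summarise every time course the same way, for example by peak area, choosing before you unblind. Then compare groups at two weeks, adjusting for each participant's pre-dose flare, and report the difference with its confidence interval. You need no additional injection sites.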